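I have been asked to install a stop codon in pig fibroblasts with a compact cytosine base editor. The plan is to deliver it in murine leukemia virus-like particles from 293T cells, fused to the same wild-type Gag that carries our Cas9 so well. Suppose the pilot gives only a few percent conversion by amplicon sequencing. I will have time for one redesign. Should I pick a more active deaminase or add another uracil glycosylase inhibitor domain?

Both redesigns assume that enough editor arrives, and our Cas9 results can't tell me that. With AncBE4max made in Gesicle 293T cells, the native Gag coding sequence limits editor supply. My cargo is different, so that is a risk I need to check.

I'll make editor and Cas9 particles in parallel, blot for a tag shared by the cargoes and for p30 capsid, and divide cargo signal by p30 signal. Low p30 would mean fixing production. Low editor per p30 would make human-codon-optimizing the fusion's Gag the first thing to try, with the Gag-Pol helper left alone. Since the benefit is unproven for this editor, I'd compare against the native fusion, using independent preparations at nonsaturating doses across several sites.

If content is similar, I'll give the fibroblasts the editor and guide by plasmid or mRNA. Good editing would direct me to cargo release, guide loading, dose or exposure time. Poor editing despite confirmed expression would implicate the guide, deaminase or repair.

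I'll run the blot before spending my one redesign.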